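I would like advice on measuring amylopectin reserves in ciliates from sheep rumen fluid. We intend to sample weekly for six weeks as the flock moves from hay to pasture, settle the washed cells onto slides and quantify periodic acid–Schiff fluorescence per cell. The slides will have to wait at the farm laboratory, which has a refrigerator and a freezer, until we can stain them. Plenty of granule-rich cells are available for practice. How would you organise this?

Brightness can stand in for amylopectin only among slides preserved alike. In Toxoplasma cysts purified from mouse brain, methanol fixation and storage at −20 °C yield less fluorescence than paraformaldehyde and chilled buffer, while preserving the broad trend over infection. That finding may not carry over to rumen ciliates, but it is a reason not to assume freezer alcohol is best. The familiar argument for alcohol concerns soluble glycogen, whereas amylopectin granules are insoluble.

Use your practice cells to find out:

1. Spread one granule-rich sample over replicate slides.
2. Fix half for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, then hold them in the saline at 4 °C. Fix and hold the rest in methanol at −20 °C.
3. After equal storage, stain them side by side and photograph them at the same nonsaturating exposure.
4. Ask whether mean cell intensity differs more between treatments than among replicates.

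If methanol shows no loss, it is a reasonable option. Otherwise, take paraformaldehyde. Commit to one before the flock changes diet, and combine readings from that treatment alone.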